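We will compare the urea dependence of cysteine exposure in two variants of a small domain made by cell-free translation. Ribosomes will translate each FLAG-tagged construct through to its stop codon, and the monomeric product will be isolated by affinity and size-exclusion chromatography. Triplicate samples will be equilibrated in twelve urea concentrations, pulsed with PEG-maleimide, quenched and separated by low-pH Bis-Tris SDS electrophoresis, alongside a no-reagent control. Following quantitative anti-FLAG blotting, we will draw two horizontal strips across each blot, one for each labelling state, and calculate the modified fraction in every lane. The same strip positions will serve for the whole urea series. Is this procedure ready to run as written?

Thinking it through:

What has to hold for two strips to report cysteine exposure? Exposed cysteine must react during the pulse. The product must then stay in two resolvable bands, and their signals must track their amounts.

Could there be extra bands? A low-pH gel preserves peptidyl-tRNA, which would put both labelling states at additional positions. But these chains terminate at a stop codon and are purified as monomers. I expect little tRNA-linked material to survive that. Size exclusion should also remove the small thiols from the translation mix that would consume maleimide. I take the two stated labelling states to mean one reactive cysteine.

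Will urea move the bands out of fixed strips? I doubt it. Urea is uncharged and largely stays behind near the well. SDS should erase the folding differences between samples. The PEG adduct may run broadly, but it should do so across the series. Could labelling continue once SDS unfolds everything? The quench deals with that. Could cyanate from urea block the cysteine? That should be minor with ordinary fresh solutions.

Do both bands give equal signal per molecule? This is the least certain step. PEG can alter transfer and antibody binding, and a small unmodified domain can pass through the membrane. A constant bias would distort the fractions and shift the apparent midpoints. However, both variants share the tag and the adduct, so I expect a similar distortion in each. Would it go unnoticed? It need not. At equal loading, the sum of the two strips would drift away from the no-reagent signal as labelling increased. The planned blots already contain that information.

I am fairly confident that the procedure is ready for comparing the variants. Run it as written, with the same strip positions throughout. When you quantify, just confirm that the summed signal stays roughly level across the series.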